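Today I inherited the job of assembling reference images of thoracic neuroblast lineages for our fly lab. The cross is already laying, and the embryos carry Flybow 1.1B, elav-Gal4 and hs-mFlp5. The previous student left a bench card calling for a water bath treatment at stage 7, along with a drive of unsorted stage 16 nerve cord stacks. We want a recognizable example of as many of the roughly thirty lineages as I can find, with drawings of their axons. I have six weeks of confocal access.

I should run two separate cohorts, shocking one at stages 5–8 and the other at stage 11. The bench card would suffice if colors switched in the neuroectoderm, but they seem to switch only once the neuroblast has left it, often after dividing once. Following the card alone, I could spend all six weeks waiting for late lineages such as NB3-3, NB4-4 and NB5-4.

Each round will go as follows.

1. I let the flies lay for one hour at 25°C for each cohort.
2. I age the early embryos to about 2.5–3.5 hours and the late ones to about 6–7 hours.
3. I seal the agar plates and give each a single 37°C bath. My starting duration is 28 minutes, to be shortened if clones crowd together.
4. I restrain further recombination by keeping the early plates at 14.5°C for 16–18 hours and the late plates there for 20 hours.
5. I return them to 25°C for stronger fluorescence, allowing 5.5 hours for the early plates and 2 hours for the late ones.
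6. I image live at stages 16–17, using unswitched GFP to see the cortex and neuropil.

Sorting the old stacks will start my running count by lineage and cohort. They can supply early lineages, whose older progeny a stage 11 shock would miss. Whenever a row stays thin, I will first move the shock nearer that neuroblast's delamination. The windows are only working choices based on inferred timing, so I will not promise a full set, especially NB5-5.

I also must not reject NB1-2 because its TB neuron is absent, since first-born cells often escape labeling. I will name clones from their location and remaining axons, then note on each drawing what the dye-labeled reference has that mine lacks. Anyone needing an entire lineage will need single-cell DiI labeling in the neuroectoderm.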